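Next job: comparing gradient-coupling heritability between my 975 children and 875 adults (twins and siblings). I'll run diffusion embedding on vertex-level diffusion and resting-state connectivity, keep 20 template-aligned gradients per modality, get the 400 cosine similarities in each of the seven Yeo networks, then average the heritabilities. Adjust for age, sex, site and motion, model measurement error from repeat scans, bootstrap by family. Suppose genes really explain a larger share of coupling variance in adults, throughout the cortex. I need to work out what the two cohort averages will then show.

Twenty structural gradients paired with twenty functional ones give me 400 similarities per network, so each cohort average summarises 2,800 heritability estimates. I need to ask whether anything between the true genetic shares and that average could erase an adult advantage.

The atlas is one candidate. Seven networks are coarse, and different boundaries would mix vertices differently and shift the absolute heritabilities. To reverse the comparison, though, the division would have to favour children by more than the real age difference. That is plausible when the effect changes direction between regions, but here adults lead throughout the cortex. I also compute the gradients at vertex level and apply the same networks to both cohorts, whose broad network layout is similar. I would expect another atlas to change the size of the gap somewhat and leave its direction intact.

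Measurement noise could matter more. Children move more, and higher-order gradients are less stable and harder to align. Uncorrected, a true heritability of 0.4 measured with a reliability of 0.5 would appear as about 0.2. However, I am adjusting for motion and separating error from stable variance using repeat scans. Provided I estimate that error within each cohort, the remaining bias should be modest, and extra noise in children would tend to widen the gap.

Finally, some gradient pairs may carry little stable signal, giving erratic estimates bounded at zero. These could dilute the difference, but with similar cohort sizes they are unlikely to reverse it. The family bootstrap will also reflect the correlations among my 2,800 estimates.

I therefore expect the adult average to be higher than the child average, with the same direction across the seven networks apart from sampling scatter. Whether the interval excludes zero depends on the size of the true difference and the number of informative twin pairs.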